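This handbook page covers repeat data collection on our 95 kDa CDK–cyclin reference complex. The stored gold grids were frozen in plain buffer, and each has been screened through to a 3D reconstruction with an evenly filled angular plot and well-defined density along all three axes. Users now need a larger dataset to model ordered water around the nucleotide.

1. Read the grid's screening record, because small kinase assemblies can adopt one dominant orientation. Clustered angles and streaked density would call for refreezing with a lysine-rich peptide.
2. Use these grids unchanged. Their evenly filled plots show that the necessary views are present, so an additive is unnecessary.
3. Choose thin, clean ice and leave the stage flat, since tilting would sacrifice contrast for coverage you already have.
4. Run the standard 300 kV collection and refine normally. Seeing water now depends on image quality and particle numbers.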